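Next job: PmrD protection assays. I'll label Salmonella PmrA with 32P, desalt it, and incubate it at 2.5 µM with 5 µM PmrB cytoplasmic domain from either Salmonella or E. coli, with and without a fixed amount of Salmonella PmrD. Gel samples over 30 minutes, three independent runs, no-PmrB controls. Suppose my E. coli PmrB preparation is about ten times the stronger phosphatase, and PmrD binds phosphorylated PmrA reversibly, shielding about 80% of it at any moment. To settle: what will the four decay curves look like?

Because binding is reversible, the shielded 80% is not a permanently protected pool. As PmrB removes phosphate from free PmrA, complexes dissociate and replenish it. With 20% exposed at any moment, PmrD should slow dephosphorylation about fivefold. If the rate with Salmonella PmrB alone is k, the rates are roughly 0.2k for Salmonella PmrB with PmrD, 10k for E. coli PmrB alone, and 2k for E. coli PmrB with PmrD.

This assumes that exchange is reasonably fast. If complexes lasted for much of the 30 minutes, you would see a quick loss of about 20% followed by a slow tail limited by dissociation. Nothing you describe suggests such long-lived binding, so continuous decay is the better prediction. Spontaneous hydrolysis will also contribute, particularly to the slowest curve, but it would have to rival the enzymatic rates to obscure the differences, and your no-PmrB controls measure it.

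The practical concern is the sampling window. As a rough illustration, a 10-minute half-life with Salmonella PmrB alone gives 50 minutes with PmrD, while the E. coli half-lives would be 1 and 5 minutes. At 30 minutes, the remaining label would be about 13%, 66%, essentially zero and 2%, respectively. An endpoint alone could therefore suggest that PmrD fails against E. coli PmrB, even though it gives the same fivefold protection.

Expect four roughly exponential curves with no plateau at 80%. E. coli PmrB alone will be fastest, followed by E. coli PmrB with PmrD, then Salmonella PmrB alone, and finally Salmonella PmrB with PmrD. Notably, the protected E. coli reaction should still decay about twice as fast as the unprotected Salmonella one. Include samples at about 15, 30, 60 and 120 seconds, and compare fitted rate constants.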